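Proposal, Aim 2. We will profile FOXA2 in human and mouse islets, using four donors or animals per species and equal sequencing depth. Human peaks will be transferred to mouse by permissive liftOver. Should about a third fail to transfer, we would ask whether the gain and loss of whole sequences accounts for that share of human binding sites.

Review. This aim turns a method's failure rate into a biological quantity. That works only if the method finds everything there is to find, and approximate searches do not. Each has blind spots set by how it starts and filters matches.

The blind spots in liftOver's chains would here be credited to evolution. Sequence turnover would be overstated, and sites that are bound in both species, or have merely lost binding, would be misfiled. The result would support only "not mapped by liftOver".

Please define non-alignable peaks as those missed by both the chains and a separately constructed multispecies alignment, such as EPO. With assemblies matched, count a peak as alignable if liftOver places it at minMatch 0.1 or EPO aligns at least one base to mouse. Then report three classes: conserved, alignable but unbound, and not alignable by either method.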